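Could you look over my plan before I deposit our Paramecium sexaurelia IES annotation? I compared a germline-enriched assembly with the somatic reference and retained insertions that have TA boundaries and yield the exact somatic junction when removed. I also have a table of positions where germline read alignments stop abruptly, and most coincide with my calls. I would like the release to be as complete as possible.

Before depositing, test rejected insertions and read-only positions for tandem IESs, reassembling where necessary. Neighbours separated by a few retained bases align as one insertion, and your single cut removes their spacer, so both get rejected.

Find two close TAs at the somatic junction, even one base apart, and locate that stretch within the germline segment. Split there if both pieces are TA-bounded, reach about 26 bp counting one TA, and restore the somatic sequence exactly when removed. This procedure is unbenchmarked, so verify the spacer and outer junctions in reads.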